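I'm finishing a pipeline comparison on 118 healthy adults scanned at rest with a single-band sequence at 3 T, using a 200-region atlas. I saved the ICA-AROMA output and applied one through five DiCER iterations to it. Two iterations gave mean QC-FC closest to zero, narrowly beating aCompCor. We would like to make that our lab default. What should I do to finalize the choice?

All five results descend from one random ICA decomposition per person. Another set would leave different residuals, and DiCER would amplify those differences. Having 118 people does not protect you: a mean near zero could come back several hundredths positive or negative. Here is my plan.

1. Return to the minimally preprocessed images and generate about ten AROMA outputs per person, noting the distinct seeds and verifying that the components change. Rerunning only DiCER on your saved files would miss the problem.
2. From each set, rebuild tissue regression, all five DiCER variants, filtering and connectivity.
3. Score the sets separately. For each variant, publish the mean and range of signed mean and median absolute QC-FC.
4. Place your existing aCompCor score against those ranges. If it is inside one, that contest depends on the run. Use a paired participant bootstrap of the run-averaged difference for sampling uncertainty.
5. Inspect distance dependence and retained network structure each time, since extra iterations can flatter QC-FC while costing signal.

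The supporting evidence is still slim, and the best iteration count varies by dataset, so let these reruns set your default.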